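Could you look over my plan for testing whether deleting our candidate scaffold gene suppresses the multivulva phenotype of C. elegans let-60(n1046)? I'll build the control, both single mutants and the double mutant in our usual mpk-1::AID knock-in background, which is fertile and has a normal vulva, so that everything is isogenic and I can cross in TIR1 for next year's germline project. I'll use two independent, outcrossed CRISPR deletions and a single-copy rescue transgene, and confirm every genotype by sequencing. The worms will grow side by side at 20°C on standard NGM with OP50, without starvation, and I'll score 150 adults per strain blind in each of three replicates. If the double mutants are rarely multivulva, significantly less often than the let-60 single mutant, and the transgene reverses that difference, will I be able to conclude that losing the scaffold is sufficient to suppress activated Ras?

The background you have chosen carries a modified MPK-1, which is the kinase that Ras signals through to induce the vulva. That puts the tag inside the pathway you are testing. Without TIR1 and auxin I would not worry about induced degradation, but a tag can lower a protein's abundance or activity by itself, or weaken its contact with partners such as a scaffold.

Fertility and a normal vulva tell us that the tagged kinase is good enough for ordinary development. They do not tell us that it is fully active, because the pathway has spare capacity. The multivulva phenotype of n1046 is sensitive to modest changes in signal, so the tag could bring the animals near the threshold and the deletion could push them below it. Even a strongly multivulva let-60 single mutant would not exclude that, since penetrance can stay high while the margin shrinks.

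Your controls deal well with the other explanations. Two outcrossed deletions and a rescue make an off-target mutation very unlikely. Sequencing rules out losing n1046 during the crosses, and growing fed worms side by side removes temperature and starvation as likely causes. Blind scoring of that many adults should easily resolve a large difference. But every strain carries the tag, so none of these comparisons can reveal whether suppression depends on it. Rescue would work in either case, because restoring the scaffold simply returns the worms to the tagged let-60 state.

Your result would therefore show that losing the scaffold suppresses activated Ras in the mpk-1::AID background. The tag may well be harmless, but I am sure this design cannot establish that, and the claim that the deletion is sufficient depends on it.

Build the strains for this experiment with wild-type mpk-1, keeping the rest of your plan as it is, and cross in the tagged allele when the germline project needs it. If suppression and rescue hold with the untagged kinase, you can conclude that losing the scaffold is sufficient to suppress the multivulva phenotype of let-60(n1046).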